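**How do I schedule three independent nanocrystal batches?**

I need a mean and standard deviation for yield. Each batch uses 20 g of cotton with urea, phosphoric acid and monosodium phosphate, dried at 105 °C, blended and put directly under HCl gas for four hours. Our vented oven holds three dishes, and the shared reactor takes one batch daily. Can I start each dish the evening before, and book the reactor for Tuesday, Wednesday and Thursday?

**Best answer**

Your calendar assumes that an intermediate is ready as soon as it can be handled. Where nothing is washed out between stages, the slowest removal process sets the pace. Cutting it short sends the same leftovers into every replicate, so repetition won't expose the mistake.

For you, that slow process is urea decomposition, which is probably less than half done by morning. You would use three bookings to obtain three spoiled batches, with no meaningful yield. Even dry, white material blackens almost immediately in room-temperature HCl gas if it is undercured and unwashed. This is probably due to urea or its breakdown products, and it cannot be reversed.

Give each dish about 72 hours at 105 °C. Starting on Friday, Saturday and Sunday mornings would leave a spare day before each booking. Record each dish's initial dry solids and weigh it twice daily. The linear loss lasts roughly 36 hours, and labile products go on decomposing until roughly 55, though your loading may shift both times. Remove each dish when its own curve is nearly level, since prolonged heating acidifies and browns it.

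Blend, allow about 6% moisture uptake, and begin each reactor session with a small test portion. Reserve Friday too, in case one blackens and its batch needs further curing.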